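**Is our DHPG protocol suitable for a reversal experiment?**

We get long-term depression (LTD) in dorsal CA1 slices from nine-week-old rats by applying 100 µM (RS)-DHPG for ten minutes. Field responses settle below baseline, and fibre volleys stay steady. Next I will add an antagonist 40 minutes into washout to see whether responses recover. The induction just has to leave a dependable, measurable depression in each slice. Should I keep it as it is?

Yes, keep it. The concentration becomes a problem when you want the largest possible LTD or want to compare that capacity between groups. With EC50 values of approximately 120 µM dorsally and 70 µM ventrally, 100 µM gets you only about halfway, and a dorsal maximum calls for about 1 mM, checked at 3 mM.

You only need a dependable depression to reverse, and submaximal LTD provides that. Induce with 100 µM as usual, add antagonist or vehicle at the same time point in interleaved slices, and compare their recovery.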